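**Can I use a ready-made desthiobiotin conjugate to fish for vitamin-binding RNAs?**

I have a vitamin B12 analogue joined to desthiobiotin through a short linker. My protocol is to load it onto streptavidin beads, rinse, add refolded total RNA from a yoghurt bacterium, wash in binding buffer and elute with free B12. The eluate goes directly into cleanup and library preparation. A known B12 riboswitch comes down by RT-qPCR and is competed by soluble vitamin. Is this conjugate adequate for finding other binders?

**Best answer**

Yes, keep your conjugate. The reason to postpone tagging applies to photoaffinity probes: irradiation can turn fleeting RNA contacts with desthiobiotin or its linker into permanent bonds, creating background that survives harsh washes. Your protocol contains no crosslinking. Binding stays reversible, and the tag is already seated in streptavidin when the RNA arrives. Switching to an alkyne would add work without addressing anything.

Run it as standard affinity chromatography:

1. Save some input, then split the RNA between conjugate beads and beads loaded with tag and linker alone. This accounts for ordinary sticking to the support.
2. Keep magnesium, salt and temperature constant through binding and washing. Avoid denaturing washes, which would release your real binders.
3. Elute both sets with the same B12 concentration, protecting the light-sensitive vitamin as usual.
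4. Check that the riboswitch is recovered better than a couple of housekeeping transcripts.
5. Sequence three independent preparations and test conjugate against control beads, adjusting for multiple comparisons.

Confirm new candidates in a direct binding assay. Weak or rapidly dissociating binders may be lost during washing.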